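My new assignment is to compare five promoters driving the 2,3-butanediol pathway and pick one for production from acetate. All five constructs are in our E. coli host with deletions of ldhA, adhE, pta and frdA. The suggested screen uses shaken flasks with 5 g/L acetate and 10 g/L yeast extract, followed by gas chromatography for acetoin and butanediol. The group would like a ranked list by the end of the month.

What would a high titer in that screen tell me? Mostly that a construct is good at making diols from yeast extract. This host grows well in that broth, but acetate adds very little to its output. The winning promoter there might not be the winner on acetate.

My first thought is to add blanks without acetate and subtract them. That would remove the false credit, but I would probably be ranking five small remainders buried in replicate noise. The most useful change is to screen where acetate drives most of the production.

I will start from mineral salts and leave out the extract. The host cannot grow on 5 g/L acetate with no amino acid source, so I will weigh in monosodium aspartate monohydrate at 1.15 g/L, giving 0.88 g/L aspartate. It goes in at full strength, on day zero only.

The vitamin mix will provide final concentrations, in mg/L, of 0.05 folic acid, 0.075 biotin, 0.53 riboflavin, 1.75 pyridoxine hydrochloride, 4.5 thiamine hydrochloride, 6.8 calcium pantothenate and 7.5 nicotinic acid. Flasks lose little without it, but I want a medium I can carry into a reactor.

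Next I will split the batch, add 5 g/L acetate to one half and match the pH. Each construct gets three flasks of each half, inoculated with washed cells at equal density. One shared blank will not do. Something approaching a third of the titer is background in this medium, and promoter strength could alter that too.

At common sampling times I will total acetoin and butanediol, then subtract each construct's own blank. I will also record butanediol separately, since the group cares about it. About 0.25 g/L net is the scale to calibrate for, though these promoters may land on either side.

I am booking shaker space for thirty flasks of defined medium and will rank the promoters by net diols.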